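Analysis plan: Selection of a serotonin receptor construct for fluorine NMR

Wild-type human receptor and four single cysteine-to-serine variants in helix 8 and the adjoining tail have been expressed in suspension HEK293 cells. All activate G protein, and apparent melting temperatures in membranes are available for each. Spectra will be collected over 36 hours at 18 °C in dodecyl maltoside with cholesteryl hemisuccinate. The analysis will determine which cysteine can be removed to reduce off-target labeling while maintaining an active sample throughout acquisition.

**Inclusion.** All four variants and wild type will be purified at small scale into the NMR detergent, with matched ligand and cholesteryl hemisuccinate. Membrane results will exclude none of them. A bilayer can conceal the cost of losing palmitoylation, and it can also show defects that barely matter after purification.

**Primary outcome.** Samples will be held at 40–42 °C, adjusted to give measurable wild-type decay. Timed aliquots will be placed on ice and assayed for G protein activation at about 20 ng per reaction. Variants will be ranked by A(t)/A(0), where A is background-subtracted activity. A ramp of 1 °C per minute will provide a secondary comparison.

**Site assignment.** Palmitate will be assigned only by tandem mass spectrometry of wild type and variants, using a 238.23 Da addition on cysteine. Trypsin and chymotrypsin digests will be prepared without reduction or alkylation to preserve thioesters. Nondetection will be reported as unresolved, since acylation is labile and often incomplete.

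**Decision rule.** The detergent ranking will prevail wherever it conflicts with the membrane ranking. We will retain the acylated cysteine and select the most stable substitution elsewhere. If purified variants cannot be compared, retaining a mapped site will outweigh membrane melting temperature.

**Glycosylation.** N-terminal sites will remain intact. Their contribution will be estimated from the decay of PNGase F-treated and mock-treated samples of both wild type and the acylation mutant.

**Confirmation.** The selected construct will be assayed before and after 36 hours at 18 °C. Bacterially expressed receptor, if available, will indicate the cost of lacking both modifications.

**Limitations.** Evidence for reversal is confined to one receptor in a different detergent, so we will confirm our ranking with independent preparations. Substitution cannot distinguish palmitate loss from the effect of changing the side chain.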